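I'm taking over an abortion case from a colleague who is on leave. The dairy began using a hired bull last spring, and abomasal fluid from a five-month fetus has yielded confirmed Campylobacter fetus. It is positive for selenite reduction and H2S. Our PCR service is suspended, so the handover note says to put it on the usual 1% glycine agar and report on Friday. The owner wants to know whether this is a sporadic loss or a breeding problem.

If that single plate grows, I still won't have an answer on Friday. The two positive reactions leave subsp. *fetus* and subsp. *venerealis* biovar intermedius in play, and intermedius can manage 1.1% glycine. Reading colonies at 1% as *fetus* could let a notifiable infection travel on with the hired bull.

I'll use the same three days to test 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, weighing glycine for the total volume of agar plus blood. Each concentration gets two plates, a McFarland 1 inoculum and microaerobic incubation at 36–37°C.

Only distinct growth above 1.1% will earn a presumptive *fetus* call. A lower endpoint makes this presumptive intermedius, and I'll send it away for genetic confirmation, as I would any result used to certify the bull. An ambiguous endpoint gets retested.

Support for that limit is modest and my chosen steps aren't validated, so genotyped strains of *fetus*, intermedius and classical *venerealis* must run too. All should grow without glycine, and just *fetus* above 1.1%. The report will name each concentration I used.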